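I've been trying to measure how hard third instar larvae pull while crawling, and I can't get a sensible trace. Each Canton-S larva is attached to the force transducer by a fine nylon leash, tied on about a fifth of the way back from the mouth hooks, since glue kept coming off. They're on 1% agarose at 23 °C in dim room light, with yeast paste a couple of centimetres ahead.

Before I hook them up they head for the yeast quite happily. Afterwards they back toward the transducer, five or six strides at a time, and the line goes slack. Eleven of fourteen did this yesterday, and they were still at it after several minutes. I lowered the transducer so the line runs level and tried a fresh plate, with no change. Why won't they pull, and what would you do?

The leash is very likely triggering their backward escape response. A fifth of the way back puts it around the thorax, and a filament tied there induces bouts of backward crawling like your runs of five or six strides. The knot keeps pressing even when the line is slack, so they keep reversing.

I'd move the attachment to the dorsal rear, around A7, clear of the posterior spiracles. Glue usually fails because the cuticle is wet or coated in food, so rinse the larva, blot it thoroughly and chill it briefly to keep it still. Use a pinpoint of cyanoacrylate gel and knot the end of the line to give the glue something to grip. Silk or cotton bonds better than nylon. If glue still fails, try a barely snug loop around the rear abdomen.

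Allow five to ten minutes of recovery on moist agarose, then let the larva take up the slack in a short, level line. You should see a force peak with each stride. If it crawls forward but digs in, try 2% agarose.

Before rebuilding anything, compare a few larvae wearing only a front loop with a few wearing a rear one, with no transducer attached. Reversal in just the front group confirms the cause. If both groups roll or thrash, the loops are too tight.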